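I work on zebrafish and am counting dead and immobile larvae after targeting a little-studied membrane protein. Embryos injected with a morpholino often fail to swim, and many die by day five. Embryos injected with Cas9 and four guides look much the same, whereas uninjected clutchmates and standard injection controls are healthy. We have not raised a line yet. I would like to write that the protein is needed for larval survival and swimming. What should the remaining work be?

Counts like yours arise whenever something harms a larva, whether that is loss of the target, morpholino toxicity or unintended cutting. All of these can end in immobility and death. Your two reagents could therefore agree for unrelated reasons, and control injections with other sequences cannot exclude that.

1. Raise founders, outcross them, and sequence two independent germline alleles that delete essential coding sequence and shift the frame.

2. Cross the carriers and score swimming and survival at the same age and temperature as before. Genotype everything, including dead and motionless larvae, and compare with the expected quarter of trans-heterozygotes.

3. If the nulls show the defect, claim a requirement, ideally with rescue. If they seem normal, also examine null offspring of null mothers, since maternal product can hide an early role.

4. If those are normal too, inject each reagent into nulls and wild types at the original dose. Genetic compensation predicts that nulls will resist it. Harm that persists without a functional target is an artifact of that reagent.

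For now, describe what the injections did and call the requirement unconfirmed. Even healthy nulls may have subtler defects.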